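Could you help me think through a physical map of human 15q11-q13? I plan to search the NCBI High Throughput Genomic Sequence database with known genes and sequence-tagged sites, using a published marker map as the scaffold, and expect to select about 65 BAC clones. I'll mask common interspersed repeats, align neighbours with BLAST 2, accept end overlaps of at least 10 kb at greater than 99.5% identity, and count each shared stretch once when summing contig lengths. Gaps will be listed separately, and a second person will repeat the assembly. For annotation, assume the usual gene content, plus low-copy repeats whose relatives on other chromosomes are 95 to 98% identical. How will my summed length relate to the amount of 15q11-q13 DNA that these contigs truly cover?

The sum will be accurate if each join links clones from the same locus and each real overlap is counted once. The main threat is the low-copy repeats, which survive ordinary repeat masking and could make clones from different places look like neighbours.

Your identity threshold separates these cases well. Over 10 kb, relatives that are 95 to 98% identical differ at about 200 to 500 positions, whereas you allow fewer than 50. True overlaps, even between different haplotypes, typically differ at roughly 10 positions, plus sequencing errors. A clone retrieved from another chromosome should therefore fail to join a contig anchored on your marker map. Duplicated blocks within 15q11-q13 can be more similar, but joining copies from distant breakpoint regions would contradict the order of the flanking unique markers, so the scaffold guards against that kind of collapse.

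The remaining arithmetic error is modest. A real overlap shorter than 10 kb would be listed as a gap and counted twice, but even five such cases would add under 50 kb, roughly 1 to 2% of a map spanning a few megabases.

Your summed length should therefore closely match the amount of 15q11-q13 DNA that the anchored contigs cover. It will fall short of the whole interval by whatever lies in the gaps or beyond the outermost clones.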